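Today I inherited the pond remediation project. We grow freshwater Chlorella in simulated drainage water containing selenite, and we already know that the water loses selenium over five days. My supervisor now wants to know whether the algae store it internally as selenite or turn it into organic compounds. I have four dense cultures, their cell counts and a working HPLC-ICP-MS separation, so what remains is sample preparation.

Simple isotonic rinses would be routine, yet selenite left clinging outside would look like storage. I'll include 25 mM phosphate in each of three cold spin washes, which should strip more of it without draining the organic pool. That practice comes from marine cells, so I must drop the seawater salt, get as near my medium's osmolality as possible, and revalidate. Cell extracts will decide it. Following phosphate and phosphate-free aliquots through successive washes, I'll accept the treatment if selenite bottoms out and organic selenium per cell stays put.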